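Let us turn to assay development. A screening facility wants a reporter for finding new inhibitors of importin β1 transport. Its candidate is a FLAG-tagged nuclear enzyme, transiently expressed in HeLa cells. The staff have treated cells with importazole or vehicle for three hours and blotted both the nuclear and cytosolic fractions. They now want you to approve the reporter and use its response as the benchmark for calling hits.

If you make nuclear loss your benchmark, you may end up screening for compounds that lower expression. Importazole itself can reduce the amount of a transiently expressed protein within three hours. Even a good reporter may therefore fade in the cytosol, and steady loading controls will not warn you.

So have the staff treat a non-nuclear FLAG protein, on the same promoter, in parallel. Its cytosolic change estimates the general loss, and its nuclear signal marks background. Normalise nuclear bands to lamin to get N, and cytosolic bands to GAPDH to get C. Then calculate R = (N_drug / N_vehicle) / (C_drug / C_vehicle). If both bands halve, R is one, and you have no evidence about transport.

Approve the reporter only if its nuclear signal is well above background, falls by more than the general loss, and gives R below one across at least three independent experiments. The control should show no comparable nuclear drop. Then base your benchmark on R.

Finally, not every lab sees this decline, and your control may behave differently from your reporter. Check both in drug and vehicle whole lysates before signing off.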